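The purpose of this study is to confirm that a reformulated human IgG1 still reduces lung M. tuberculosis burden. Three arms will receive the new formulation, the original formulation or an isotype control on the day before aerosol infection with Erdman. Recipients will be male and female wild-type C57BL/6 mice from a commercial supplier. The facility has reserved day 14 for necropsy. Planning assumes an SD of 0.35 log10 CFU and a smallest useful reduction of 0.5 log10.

The customary design gives antibody before infection and counts lung bacteria two weeks later. Its weakness appears when it is transferred to mice with humanized Fcγ receptors, whose untreated burdens can be lower at two weeks and catch up by about four. Protection may then be hard to detect, and a day 21 harvest with a second dose on day 10 is a reasonable default, although the evidence is limited. The recipients here are wild-type, so that weakness does not apply. The study will keep day 14 and proceed as follows.

1. We will size the groups for 80% power using 16 × (SD/difference)². The planning values give 16 × (0.35/0.5)², or about eight mice. We will enroll ten per arm to provide a margin and equal numbers of each sex.

2. We will randomize animals within sex, give equal amounts of antibody in all arms and infect them in one aerosol run.

3. On day 14, we will plate serial dilutions of lung homogenate. Staff blinded to treatment will count colonies, and counts will be converted to log10 CFU per whole lung.

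4. We will verify that isotype control burdens lie far enough above the detection limit for a 0.5 log10 reduction to be measured.

5. We will fit a linear model with treatment and sex as factors. If any lungs yield no colonies, we will use a Tobit model with those values left-censored at the detection limit.

6. The primary comparison will be the new formulation against the isotype control. Activity will be confirmed if the 95% confidence interval for the reduction lies entirely above zero.

7. The original formulation will serve as the positive control. If neither formulation lowers burden, the run will be considered inconclusive. We will report the difference between formulations with its interval, without treating a nonsignificant difference as proof of equivalence.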